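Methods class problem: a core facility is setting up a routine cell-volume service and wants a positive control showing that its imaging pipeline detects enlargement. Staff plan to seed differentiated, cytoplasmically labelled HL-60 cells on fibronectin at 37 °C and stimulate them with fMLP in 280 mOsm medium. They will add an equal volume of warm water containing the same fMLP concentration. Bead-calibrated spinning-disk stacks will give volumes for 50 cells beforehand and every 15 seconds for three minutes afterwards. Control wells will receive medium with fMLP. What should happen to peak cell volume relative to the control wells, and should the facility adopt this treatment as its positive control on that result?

We begin with the dilution. An equal volume of water takes the medium from 280 to 140 mOsm. A perfect osmometer would double in volume, but if we allow roughly a third of the cell to be osmotically inactive, we get a ceiling near 1.7 times the starting volume. Water crosses the membrane over seconds to tens of seconds, so most of that swelling should fall within our three minutes.

Next we ask what the control wells are doing. fMLP itself makes neutrophil-like cells swell, largely through sodium-proton exchange, so the reference may not be flat. From memory, that increase is around 10 to 20%, well below the osmotic effect. Both groups also stay at the same fMLP concentration and receive a liquid addition, so neither agonist dilution nor pipetting separates them. The water does halve external sodium, which could weaken the fMLP-driven component, but osmotic water entry does not depend on that exchanger.

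Could the cells hide the response by regulating their volume? They will lose potassium and chloride and shrink back, but this takes minutes and follows the swelling. It may trim the peak, which sampling every 15 seconds should still catch. Widespread lysis is unlikely at half tonicity, since these cells have ample membrane folds to draw on.

Finally we consider the imaging. Swelling dilutes the cytoplasmic label and rounds the cells, either of which can shift a segmented boundary somewhat. However, a label at 60% of its original concentration should remain well above background, and whole stacks capture the gain in height. Such errors could affect the exact percentage but are unlikely to erase a change this large, especially with baselines for 50 cells.

We expect peak volume to be clearly higher than in the control wells, probably by several tens of percent. On that result the facility should adopt the treatment as planned, with little risk that it misleads as a positive control for enlargement.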